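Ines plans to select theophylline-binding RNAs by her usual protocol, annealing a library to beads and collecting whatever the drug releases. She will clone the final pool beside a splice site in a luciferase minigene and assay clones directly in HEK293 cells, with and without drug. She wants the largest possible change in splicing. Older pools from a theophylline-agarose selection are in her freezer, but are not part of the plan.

Capture-SELEX is the right starting point, but her screen can rank only what the beads deliver. With doxycycline aptamers screened in yeast, capture yields many more switches than a column, yet in one library it misses a rare, strong regulator that also controls splicing in human cells. That RNA anneals poorly to the capture oligonucleotide, which probably accounts for its scarcity. Theophylline and a direct human screen may behave differently, so this is a reason for her to check.

I would make two changes. First, she should screen the late agarose pools, since she already owns them. She should keep clones that express without drug and assay about 100 per pool individually, even if the pool as a whole barely responds.

Second, she should label a known aptamer that carries her docking sequence paired within its fold, along with an RNA that captures well, and load equal amounts onto separate bead aliquots.

I recommend going ahead with capture and the freezer pools, and starting a fresh column selection only if the folded aptamer is retained much less well.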